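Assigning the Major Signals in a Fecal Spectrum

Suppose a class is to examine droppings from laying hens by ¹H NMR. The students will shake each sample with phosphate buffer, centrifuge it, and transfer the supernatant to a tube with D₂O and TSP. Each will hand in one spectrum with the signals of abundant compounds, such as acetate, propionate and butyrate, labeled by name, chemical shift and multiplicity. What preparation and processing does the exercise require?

The planned preparation and routine processing are enough. Unfiltered fecal water from chickens and rats carries a variable broad background, mainly at 1–5 ppm, which integration counts as metabolite signal. Measuring concentrations therefore normally calls for a washed 3 kDa filter. These students, however, will only identify abundant compounds, and a smooth background changes neither the positions nor the splitting of their peaks. Phase each spectrum, apply the usual linear baseline correction, set TSP to 0 ppm, and assign the signals against reference spectra.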